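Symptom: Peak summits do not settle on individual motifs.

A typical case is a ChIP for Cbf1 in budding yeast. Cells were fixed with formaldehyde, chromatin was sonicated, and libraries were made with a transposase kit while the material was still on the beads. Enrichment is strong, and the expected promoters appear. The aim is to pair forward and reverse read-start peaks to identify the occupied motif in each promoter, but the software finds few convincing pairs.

Remake the libraries by ligating adapters to the sonicated ends. Starting from a fresh ChIP of consistently short fragments, elute, reverse crosslinks and purify. End-repair, A-tail, ligate with T4 DNA ligase and index by PCR. Remove adapter dimers without losing short inserts, and sequence paired-end.

The likely cause is the on-bead tagmentation. Sonicated fragments span the crosslink, so forward 5′ ends lie left of the site and reverse ends lie right. Tn5 puts both on either side, probably because it holds cut pieces together through the washes. It can also favor longer fragments. Extra enzyme helps little, and the 9 bp duplication correction cannot unmix strands.

To confirm the repair, pool strong, isolated motifs, subtract background and calculate (forward ends left + reverse ends right)/(all ends in the window). Near 1 means clean separation, and 0.5 means complete mixing. Check this for your own protein, since the evidence covers few factors.

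Then measure the distance d between the strand lobes, shift forward ends right and reverse ends left by d/2, smooth, and take the summit.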